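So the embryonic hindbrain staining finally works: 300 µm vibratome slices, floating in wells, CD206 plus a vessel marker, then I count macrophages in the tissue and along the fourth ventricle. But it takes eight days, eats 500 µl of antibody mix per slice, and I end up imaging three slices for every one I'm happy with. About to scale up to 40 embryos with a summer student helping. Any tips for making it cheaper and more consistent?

Your biggest saving is to choose slices before staining. Keep them in order, check them under a dissecting scope, and stain only the two or three per embryo with the right landmarks and an intact ventricular lining. Store the rest in PBS with 0.02% azide at 4°C.

Before scaling up, protect your ventricular counts, since bare floating slices lose surface macrophages in patches, even with gentle washing. Straight after cutting, cover chosen slices with 2 to 3% low-melting agarose near 37°C, let it set under a coverslip, remove the coverslip, and stain within the gel. This needs checking in hindbrain, so compare covered and bare slices for surface density, empty patches and clumps.

Next, trim the gel to fit 48-well plates with 150 to 200 µl per slice, sealed and gently rocked. On spare covered slices, test half the antibody concentration, and separately try two nights in primary and one in secondary, using 0.3% Triton. That should take about five days. Compare counts and signal at mid-depth with your current protocol. Keep at least 300 µm so you can count the ventricular surface away from the cut faces, though 150 µm can suit tissue-only counts. Directly conjugated antibodies save another day if they are bright enough.

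Note why you reject slices. Tearing calls for better embedding, so blot the tissue before setting it in 4% low-melting agarose. Dim centers need longer incubations or clearing. Leave the agarose and roof plate on, and change solutions without moving slices. Mount with spacers.

Have the student practice on spare embryos, then run batches of about eight with experimental groups mixed, one fixation time and the same antibody lots. Agree on rejection criteria beforehand, count blind, and both score the first few stacks to check that you agree.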